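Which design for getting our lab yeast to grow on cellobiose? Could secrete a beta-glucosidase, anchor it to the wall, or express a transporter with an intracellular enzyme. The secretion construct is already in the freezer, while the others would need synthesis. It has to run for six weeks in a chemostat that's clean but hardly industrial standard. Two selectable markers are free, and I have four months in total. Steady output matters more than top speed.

I'd use the transporter and intracellular enzyme. Secretion releases shared glucose, giving nonproducing mutants and contaminants six weeks to take over and possibly starve the producers into washout. Anchoring only partly prevents that.

1. Order codon-optimised Neurospora crassa cdt-1 and gh1-1 now.
2. Integrate both under strong constitutive promoters, such as TDH3 and PGK1, using one marker each. Allow six weeks including synthesis.
3. Passage on cellobiose for two to three weeks, since initial growth is often slow, then freeze stocks.
4. Run aerobically at 30°C and pH 5, with a dilution rate around half the measured maximum growth rate. Plate weekly for contaminants.

Test the secretion construct while you wait. Nonproducers don't always cut yield, so mix your secreting strain with its parent at several ratios and cellobiose concentrations, following each to its plateau. Check rates too, since slower growth alone can cause washout. Secretion suits short batches and is your fallback if the new strain isn't growing by week eight, though it may need periodic restarts from frozen stock.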